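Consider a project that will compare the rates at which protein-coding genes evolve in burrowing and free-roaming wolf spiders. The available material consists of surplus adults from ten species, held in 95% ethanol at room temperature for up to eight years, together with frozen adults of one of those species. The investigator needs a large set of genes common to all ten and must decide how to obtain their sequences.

Assuming that the RNA is lost could forfeit thousands of genes. In cobweb and huntsman spiders stored this way, good extracts recover about nine-tenths of conserved arachnid (BUSCO) genes, though not necessarily at full length. For wolf spiders, similar recovery is something to expect and verify. Retain vouchers, then grind a few whole spares of different storage ages and a frozen control of the same species. Extract with TRIzol, screen by capillary electrophoresis, and sequence amplified cDNA from the good extracts. Compare complete BUSCOs and ortholog counts at equal depth, and extend the procedure to all ten species if the preserved samples nearly match the control.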